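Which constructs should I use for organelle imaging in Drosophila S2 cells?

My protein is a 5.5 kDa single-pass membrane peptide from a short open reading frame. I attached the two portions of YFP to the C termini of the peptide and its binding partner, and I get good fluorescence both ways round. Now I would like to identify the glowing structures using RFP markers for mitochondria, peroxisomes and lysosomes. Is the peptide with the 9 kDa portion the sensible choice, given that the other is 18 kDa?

Use both, with every marker. Each fragment is bigger than your peptide, and either could cover a sorting signal. The complex may then miss an organelle or go somewhere new while staying bright, and fragment size does not reliably predict this.

1. Set up six transfections, covering two pairings and three markers, and compare them side by side. This matters most. Include negative controls and cells with each fluorophore alone.

2. Image live, using as little plasmid or inducer as gives a usable signal. Then titrate. Higher expression can add compartments or cause aggregation, and the threshold depends on the construct.

3. Score the pairings separately in three independent experiments. Take Pearson and thresholded Manders coefficients from about ten regions and test significance by Costes randomization. Record time-lapse movies to distinguish traveling with an organelle from brushing past it. In line profiles, yellow extending beyond a mitochondrial matrix marker suggests the outer membrane.

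4. Repeat with the fragments on the N terminus, especially for the peptide, since all your current constructs cover the same end. Check for basic residues flanking the helix, which may guide targeting. Add endoplasmic reticulum and Golgi markers if any signal is unaccounted for.

5. Express each protein alone with an intact fluorescent protein. A location seen only when the partner is present suggests recruitment, although reassembled YFP is effectively permanent and can trap complexes.

6. Report all configurations if they differ. Delete or mutate the suspected signal with the tag on the opposite end. If the same organelle disappears, that supports masking. Try to confirm the location by immunostaining untagged peptide, and never dismiss an organelle on one configuration.

The evidence behind this advice is narrow and comes from overexpression in plants, so your pairings may well agree. Step 1 will tell you. If you only needed to detect binding, one properly controlled pairing would usually do.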